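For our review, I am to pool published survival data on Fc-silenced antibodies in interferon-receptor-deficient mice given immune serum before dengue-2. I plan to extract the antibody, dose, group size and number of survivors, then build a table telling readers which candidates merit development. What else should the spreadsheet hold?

I need the enhancing serum's species, batch, serotype and dose. An antibody can fail against one mouse serum and protect against a human serum in this model, so averaging could bury a real success. I'll pool only comparable challenges, without crediting differences to species, since the human challenge may just be gentler.

I'll also extract neutralization and suppression of enhancement in culture, and rank on both. Single-serum failures will get a recommendation for culture testing against mouse and human sera. My table will favour antibodies protective against both and list discordant ones as reserves.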